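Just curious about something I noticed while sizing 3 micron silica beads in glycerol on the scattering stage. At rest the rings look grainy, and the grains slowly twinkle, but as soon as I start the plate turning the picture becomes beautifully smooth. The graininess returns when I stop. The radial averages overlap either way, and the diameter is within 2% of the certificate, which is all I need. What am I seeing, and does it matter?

You're seeing laser speckle, and it does no harm to your measurement. Because the laser is coherent, light scattered by all the beads in the beam interferes at the camera, giving bright and dark grains that depend on exactly where the beads are. The rings underneath come from the size and refractive index of the individual beads.

- At rest, Brownian motion gradually rearranges the beads, so the grains twinkle. Beads this large diffuse very slowly in glycerol, which lets each exposure catch an almost frozen pattern.
- With the plate turning, the beads move past one another and through the beam, so the speckle changes many times during one exposure. The camera averages those patterns into smooth rings.
- When you stop, the arrangement becomes nearly frozen again and the grains return.

Radial averaging does much the same job as the motion, since it averages many grains around each ring. That is why your curves overlap, and their agreement also suggests that shear isn't noticeably changing the suspension. With the diameter within 2% of the certificate, you can use the result as it stands.

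If you'd like a smooth image for a report, take it with the plate turning slowly, or average a few dozen resting frames spaced further apart than the twinkling time.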